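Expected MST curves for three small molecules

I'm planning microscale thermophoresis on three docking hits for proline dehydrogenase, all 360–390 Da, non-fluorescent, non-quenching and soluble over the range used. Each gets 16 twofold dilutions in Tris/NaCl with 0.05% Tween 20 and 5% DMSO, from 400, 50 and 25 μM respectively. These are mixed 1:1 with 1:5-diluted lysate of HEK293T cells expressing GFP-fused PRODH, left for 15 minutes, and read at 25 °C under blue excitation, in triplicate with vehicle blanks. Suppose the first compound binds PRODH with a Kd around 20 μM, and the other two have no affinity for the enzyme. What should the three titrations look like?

I start with the concentrations after mixing. The top points become 200, 25 and 12.5 μM, and the first series extends down to about 6 nM. DMSO is constant at 2.5%, so it should create no trend. With a Kd of 20 μM, occupancy at the top is 200/220, or 91%, followed by 83%, 71%, 56% and 38%.

Could the ligand run out? The fusion protein is probably at roughly nanomolar to tens of nanomolar levels, far too little to deplete it. Other lysate proteins could bind some compound and shift the apparent Kd upwards, but they would need to sequester half of it to cause even a twofold shift, so I expect at most a modest change in diluted lysate. Binding this weak usually equilibrates within seconds, making 15 minutes ample.

I also wonder about binding to GFP, since that is what the instrument follows. To give a curve, the second or third compound would need an affinity for the tag of tens of micromolar or better, plus a resulting change in signal. GFP's compact barrel makes this unlikely for compounds chosen against another protein, and optical interference is already excluded. GFP-only lysate would be a reasonable confirmation of a hit, but I would expect no response from it.

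I therefore expect the first compound to give a sigmoidal curve against log concentration, rising or falling, with a midpoint near 20 μM and an upper end approaching but not quite reaching saturation. The other two should stay flat at the vehicle level, within noise, up to 25 and 12.5 μM.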